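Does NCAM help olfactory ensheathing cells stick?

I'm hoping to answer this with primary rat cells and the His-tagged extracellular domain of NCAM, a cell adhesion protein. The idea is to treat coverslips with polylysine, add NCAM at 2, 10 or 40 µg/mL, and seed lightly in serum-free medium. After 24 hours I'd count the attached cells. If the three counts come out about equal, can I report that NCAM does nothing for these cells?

Best answer: Equal counts wouldn't justify that. In sparse, serum-free, one-day cultures of embryonic chick sensory ganglia, non-neuronal attachment barely changes across 1–50 µg/mL coatings of another adhesion protein, ALCAM. Yet it follows ALCAM density when the protein is tethered on a nonstick surface. If your rat cells behave likewise, you would dismiss a working protein. That may not carry over to NCAM, and findings vary between labs, so run this check.

Plate on bare glass, polylysine alone, laminin as a positive control, and an NCAM series reaching well below 1 µg/mL. Count at 24 hours. The blanks matter most, because they show how many cells attach without your protein.

If NCAM clearly differs from polylysine and follows dose, keep your method. If the blanks stay empty and only laminin works, check NCAM's binding and activity. If the blanks match or beat NCAM and dose matters little, confirm that it bound, for example by antibody staining. Then try the procedure that works for ALCAM:

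1. Obtain glass with hexagonal arrays of 5 nm gold dots spaced 29, 54, 70, 86 and 137 nm apart. Electron microscopy can verify the layout.
2. Block the glass between the dots with polyethylene glycol (PEG), and leave out polylysine.
3. Attach a thiol-nitrilotriacetic acid linker to the gold and load it with nickel to capture the His tag.
4. Add the protein at 1 µg/mL in phosphate-buffered saline overnight at 4°C.
5. Wash five times for 15 minutes each, then plate.
6. Confirm that PEG-only glass stays cell-free, and include linker-only dots to test whether attachment needs NCAM.

If you can't get patterned glass, first try another blocked surface whose protein-free control stays empty throughout culture. Credit NCAM with activity if attachment exceeds the protein-free controls and rises with its density.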